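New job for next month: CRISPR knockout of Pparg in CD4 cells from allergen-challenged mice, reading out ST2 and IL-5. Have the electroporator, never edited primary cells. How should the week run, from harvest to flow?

I'd electroporate Cas9 ribonucleoprotein (RNP) into cells activated for two days and read out five days later. Order two or three modified synthetic guides against coding exons shared by both Pparg isoforms, a non-targeting guide, and a Thy1 guide to check editing by flow.

- On day 0, isolate CD4 cells from mediastinal nodes and spleen by negative selection, and record baseline ST2. Culture at one million per mL on anti-CD3 (2 µg/mL coating) with anti-CD28 (2 µg/mL), IL-2 (50 U/mL) and IL-4 (10 ng/mL).
- On day 2, mix 40 pmol Cas9 with 120 pmol total guide for 10 to 15 minutes at room temperature. Add one to two million PBS-washed cells in 20 µL buffer and pulse promptly. Common starting points are P3 buffer with CM-137 on a Lonza 4D, or three 10 ms pulses at 1,600 V on a Neon, scaled to the tip. Immediately add warm medium with IL-2.
- On days 3 to 6, expand in IL-2 and IL-4 without anti-CD3, splitting as needed. Take DNA on day 5 and sequence across the cuts, aiming for over 70% disruption.
- On day 7, stain ST2 on unstimulated cells. Give a separate aliquot PMA (50 ng/mL) and ionomycin (500 ng/mL) for four to five hours with monensin or brefeldin A, then stain for viability, CD4, IL-5 and IL-13.

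Do a Thy1 practice run on spare cells this month, comparing a few pulse settings and an unpulsed control. Look for at least 80% CD90 loss with good recovery. In the real experiment, split each mouse's cells across all conditions and confirm the phenotype with two guides used separately.

Check ST2 in the practice run too, using challenged mice. Anti-CD3/CD28 keeps ST2 low on helminth-primed Th2 cells even with IL-33 present, and may do the same after allergen priming. Include wells given only IL-2 (100 U/mL) and IL-33 (25 ng/mL) from day 0, and switch to that culture if it gives more GATA3+ ST2+ FOXP3-negative cells and still edits well.

If control cells still show little ST2 or IL-5, start from lung cells. If your question is whether PPARγ is needed during reactivation, edit resting cells instead and hold them in IL-7 for several days first, so the protein is gone before stimulation.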